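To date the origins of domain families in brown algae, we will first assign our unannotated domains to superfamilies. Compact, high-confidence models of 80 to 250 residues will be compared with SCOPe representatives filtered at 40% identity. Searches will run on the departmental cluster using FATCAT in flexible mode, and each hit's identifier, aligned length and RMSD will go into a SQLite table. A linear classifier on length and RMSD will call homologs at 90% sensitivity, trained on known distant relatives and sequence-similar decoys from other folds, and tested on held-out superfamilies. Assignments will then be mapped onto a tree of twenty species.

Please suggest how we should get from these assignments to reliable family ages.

The ages will depend heavily on false assignments, because one spurious link to an ancient superfamily can make a young family look very old. Poor models are an unlikely source, given the restriction to compact, confident domains, and holding out superfamilies guards against memorization. Missing a tenth of homologs mainly costs coverage, provided unassigned families are not declared novel.

My main concern is that the decoys reach the classifier by a different route from the real wrong answers. They are chosen for sequence resemblance and will often superpose badly. An algal domain's best wrong hit is chosen for structural fit from thousands of candidates, with FATCAT free to insert twists that lengthen the alignment and lower RMSD. A table holding only those two measurements cannot distinguish a rigid match from an unrelated fold bent into place. Moreover, many unannotated domains may have no relative in SCOPe at all. The test could thus look excellent while real assignments are often wrong. I think some inflation is likely, although its size cannot be inferred from 90% sensitivity.

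A similar imbalance could affect the tree. If presence depends on existing annotations or confident models, poorly characterized species will show false absences, making families look younger. A superfamily's age also gives only an upper limit for that of an algal family within it.

Before dating anything, I would rerun the searches in rigid mode, which should cost little sensitivity for compact domains, and recalibrate using as negatives the best hits of known domains searched with their own superfamily removed, aiming for about 5% false assignments. I would then score presence by searching each family's sequence profile uniformly against all twenty genomes. Each origin can be placed at the last common ancestor of its carriers and reported as a minimum age, with families reaching the root left open-ended.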